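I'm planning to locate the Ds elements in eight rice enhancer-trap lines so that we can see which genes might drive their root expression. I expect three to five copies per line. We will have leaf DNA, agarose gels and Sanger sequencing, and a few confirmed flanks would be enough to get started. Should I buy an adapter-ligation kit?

Try a shorter route before paying for the kit. For Ac in maize, two PCR rounds give real junctions with neither adapters nor nested primers. That specificity has not been established for rice Ds, so let your first run decide.

You need an outward Ds primer that anneals at 72°C and bears a 19-base 5' tail. Each walker has that tail, then ten degenerate bases, then a six-base palindrome. For each of several walkers, prepare three tubes of 30–40 ng DNA: one with 0.2 µM Ds primer, one with 0.4 µM walker and one with both.

Give them about 20 linear cycles annealing at 72°C and two permissive cycles at 60°C. Dilute all three 25-fold into reactions with 0.4 µM tail primer, and cycle 26 times with annealing and extension at 70–72°C.

Ignore light smearing in the controls. Bands with the walker alone call for trying fewer permissive cycles or another walker. Clone and sequence bands from the Ds primer alone, which could reflect mispriming or close inverted copies. If only the third tube gives bands, and a few clones read past the primer through Ds into rice DNA, skip the kit and do the remaining lines.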